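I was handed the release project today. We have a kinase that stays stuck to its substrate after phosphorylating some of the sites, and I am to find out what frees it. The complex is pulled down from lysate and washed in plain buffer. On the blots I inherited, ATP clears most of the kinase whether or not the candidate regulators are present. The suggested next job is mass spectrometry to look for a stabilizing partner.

Before chasing proteins, I should ask whether the washes removed ADP. If regulators control its slow departure, an emptied pocket would admit ATP freely and make them look useless. I'll preload half the beads with 10 µM ADP and 10 mM MgCl₂, extending the incubation until ATP-only release stops falling. Without washing again, I'll add 100 µM ATP with and without regulators. If loading suppresses release and regulators restore it, they matter after all. This idea rests on one complex, so if my loaded and unloaded halves behave alike, I'll go looking for partners.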